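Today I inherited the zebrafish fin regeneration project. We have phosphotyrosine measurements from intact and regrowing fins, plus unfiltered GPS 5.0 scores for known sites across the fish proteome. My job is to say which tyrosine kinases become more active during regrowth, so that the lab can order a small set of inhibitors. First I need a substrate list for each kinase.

The natural first move is to keep only the strictest predictions. In humans, though, that increases overlap among GPS tyrosine kinases, including distant relatives. Their best scores may favour the same heavily studied sites, but that is unproven, and fish need their own check.

I will compute pairwise intersection over union at 15%, 9% and 4% false-positive rates, then take the adequately covering cutoff where the fewest kinases reach about 0.5. To probe bias, I will see whether kinases per site at 4% increase with database listings. Any other predictor or kinase class gets assessed separately.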